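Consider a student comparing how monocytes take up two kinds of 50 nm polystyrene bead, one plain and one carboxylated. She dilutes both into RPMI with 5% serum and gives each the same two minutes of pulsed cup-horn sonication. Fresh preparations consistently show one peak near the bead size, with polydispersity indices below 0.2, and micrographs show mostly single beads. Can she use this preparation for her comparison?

Most of you would keep the shared protocol and dose the cells, and here you would be right. Identical handling becomes a trap when aminated beads are included, because sonicating those in serum-containing medium can create aggregates at settings that suit other surfaces. That would call for a vortex-only aliquot. But look at her beads. They are plain and carboxylated, and both are well dispersed after treatment. She should keep her settings, apply equal doses, and compare uptake, with the usual size check when exposure ends.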